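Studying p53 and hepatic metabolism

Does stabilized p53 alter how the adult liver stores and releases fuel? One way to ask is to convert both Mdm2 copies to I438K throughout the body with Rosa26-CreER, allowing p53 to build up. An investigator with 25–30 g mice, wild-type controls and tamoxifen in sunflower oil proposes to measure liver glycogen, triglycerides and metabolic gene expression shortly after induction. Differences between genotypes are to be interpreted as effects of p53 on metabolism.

Most investigators would begin by injecting both groups intraperitoneally. The controls stay healthy, but the mutants develop diarrhea and intestinal damage and lose weight until they reach humane endpoints. Since wasting itself alters liver metabolism, the comparison is confounded despite identical treatment. Delivered subcutaneously, the same doses recombine the allele efficiently in liver and let p53 accumulate, with essentially normal weight and gut structure.

Why should the route matter? Oil in the abdomen may stress the gut just as p53 rises. Alternatively, more tamoxifen may reach the gut sooner, harming sensitized cells or switching them quickly enough to uncover a real phenotype. Neither explanation is established, and the choice of route is the same under both.

The wider lesson is to compare routes in mutants before calling a similar allele lethal, however well its controls look. Here, measure plasma lipase and liver enzymes alongside the metabolites, because subcutaneously induced mice still show lasting signs of pancreatic damage and a mild, temporary liver enzyme rise. Dose both genotypes under the skin, starting with 3 mg and continuing with 2 mg daily for three more days.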